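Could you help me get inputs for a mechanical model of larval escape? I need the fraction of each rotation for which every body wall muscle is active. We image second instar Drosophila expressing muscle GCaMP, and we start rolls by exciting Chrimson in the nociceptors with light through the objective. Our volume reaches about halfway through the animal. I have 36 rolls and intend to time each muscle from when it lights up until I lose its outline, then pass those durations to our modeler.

Your movies can supply start times, but you will probably need new recordings for end times. Larvae roll toward the side receiving nociceptive input. With your trigger, about four rolls in five show the facing muscles contracting into the C-bend, while relaxation happens beyond your imaging depth. Outlines vanish because muscles blur together inside the bend, so your durations would measure how long a muscle stays distinguishable.

1. Sort the existing rolls. Label each as contracting or relaxing, and separately as clockwise or counterclockwise. Report counts before exclusions. Directions can be balanced even when phases are not.
2. Collect the missing phase. Activate the downstream Goro command neurons, which can give both views. If the model must describe nociceptor-evoked rolls, keep your trigger and allow about six rolls per relaxing view.
3. Acquire at about 60 frames per second, since a rotation lasts roughly 1.6 seconds.
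4. Count a muscle as active only if it brightens and shortens. Track ΔF/F in a few identifiable muscles to confirm that it rises toward the bend.
5. Convert times to phase = (t − t0)/T. Here t0 is when the ventral midline of a middle segment is centered, and T is the time until it is centered again.
6. Analyze the views separately. Take onsets only from contracting views, and look for the end of activity in relaxing views. If an ending is hidden in the bend, tell your modeler it is unmeasured. Mark dark muscles as undetected in that phase instead of assigning them zero activity.
7. Check the pattern before handing it over. Homologous muscles should activate almost together across segments, running ventral to dorsal on one side and dorsal to ventral on the other. Opposite roll directions should mirror each other.

The expected ratio rests on limited evidence and should not be assumed for Goro activation, so let your own tally set the recording budget.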